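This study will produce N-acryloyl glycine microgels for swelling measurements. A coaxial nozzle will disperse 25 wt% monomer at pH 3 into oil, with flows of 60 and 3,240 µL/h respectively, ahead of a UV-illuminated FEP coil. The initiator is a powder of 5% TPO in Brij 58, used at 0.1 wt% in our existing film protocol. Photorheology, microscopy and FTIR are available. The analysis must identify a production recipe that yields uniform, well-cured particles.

The primary decision will be the minimum powder loading that gels reliably. We will not select for fastest film cure, because that ignores the accompanying surfactant, which at 0.1 wt% can promote jetting and greatly broaden particle sizes.

Film gel times will be measured at 0.1, 0.01, 0.001 and 0.0001 wt% whole powder. If screening is inconclusive, production will start at 0.001 wt%. Monomer will remain at 25 wt%. Residence time will be 20 minutes or ten gel times, whichever is longer, requiring at least 1.1 mL of illuminated coil at 3.3 mL/h.

Once dripping is stable, about 100 particles per batch will be measured in oil. Acceptance will require a diameter coefficient of variation (standard deviation divided by mean) below 10% and near-complete conversion by FTIR. Undercured batches will be repeated with longer exposure before any increase in powder. Small, irregular particles will prompt a reduction in powder or flow.

Because the loading at which uniformity fails has not been established, every increase will trigger a new size measurement.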